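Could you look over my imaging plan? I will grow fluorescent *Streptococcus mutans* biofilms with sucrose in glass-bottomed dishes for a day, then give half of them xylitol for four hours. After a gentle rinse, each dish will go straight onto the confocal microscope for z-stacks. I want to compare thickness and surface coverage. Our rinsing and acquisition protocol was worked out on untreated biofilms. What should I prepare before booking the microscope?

Your existing protocol is enough. Four hours of xylitol can make established, sucrose-grown *S. mutans* biofilms resist sonication, which matters when someone needs single cells from them. A routine that breaks up the controls can then leave the treated samples in large clumps. Your dishes go straight to the microscope with the biofilm still attached, so neither measurement depends on separating cells, and there is no dispersal step to recalibrate.

Grow the treated and untreated dishes side by side, and give the controls a matching medium change without xylitol. Rinse them all in the same way. Choose field positions in advance, and collect each stack from the glass to just above the highest cells. Hold laser power, gain and z-spacing constant, with settings that avoid saturation. Apply one segmentation rule throughout, calculate thickness and coverage for each field, and average the fields within each dish before comparing groups.

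Book the microscope and image both groups as you normally would.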